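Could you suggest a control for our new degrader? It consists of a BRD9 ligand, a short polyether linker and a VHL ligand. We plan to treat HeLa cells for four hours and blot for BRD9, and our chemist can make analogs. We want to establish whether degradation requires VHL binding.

Disabling one component and watching only the final outcome can mislead when something else maintains that outcome. The protein vinculin, for instance, stays folded shut after one internal contact is weakened, because another still holds.

The equivalent trouble arises in degraders that recruit both VHL and CRBN. Their cis-hydroxyproline epimers lose VHL binding but keep working through CRBN, and can even beat the parent, probably by reaching higher levels in cells.

That requires a second ligase arm, and your molecule has only one. Extra exposure would have no CRBN route to feed, and you need only a yes or no.

Use the usual control. Have your chemist make the cis-hydroxyproline epimer, and run it beside the parent and vehicle at matching doses for four hours. If the parent removes BRD9 and the epimer leaves it intact, report that degradation depends on VHL binding.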